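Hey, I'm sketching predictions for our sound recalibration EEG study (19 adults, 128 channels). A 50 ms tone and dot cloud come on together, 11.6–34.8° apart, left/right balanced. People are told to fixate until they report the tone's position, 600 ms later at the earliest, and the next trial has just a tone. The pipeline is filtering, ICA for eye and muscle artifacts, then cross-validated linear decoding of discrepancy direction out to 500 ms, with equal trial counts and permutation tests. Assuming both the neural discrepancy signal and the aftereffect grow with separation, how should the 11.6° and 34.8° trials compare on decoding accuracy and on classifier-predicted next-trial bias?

Let's start with what the classifier gets. It projects the scalp pattern onto an axis separating leftward from rightward discrepancies. If the neural signal grows with separation while the noise stays similar, the two clouds of trials move apart along that axis.

Now, the dots also attract the eyes, and a bigger displacement could produce a bigger eye movement, giving us the same ordering. But people are fixating, the flash lasts only 50 ms, and our window closes before they can respond. ICA is also good at removing horizontal eye signals. To dominate, direction-specific movements would have to be frequent and survive that cleaning. Small residuals are plausible, but they are unlikely to drive the result. We can check by seeing whether the discriminating pattern sits beside the eyes.

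Then there's the cleaning itself. Filtering can smear signals in time, and ICA can remove some lateralised brain activity. Both conditions get the same treatment, though, so we would expect blurred onsets or modest attenuation without a reversal of the ordering.

Finally, the dots evoke a visual response that depends on their position, which correlates with discrepancy direction. This could contribute substantially to decoding, so accuracy alone won't identify a recalibration signal. It pushes our comparison in the same direction, however.

So we should sketch higher decoding accuracy at 34.8° than at 11.6°, with both at chance before the stimulus and separating once evoked activity develops. We should also sketch a larger classifier-predicted next-trial bias at 34.8°, toward the side where the dots lay relative to the tone. We need to align the signs before averaging, or left and right will cancel. Tripling the separation needn't triple either measure, since accuracy is bounded and the aftereffect may grow less than proportionally.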